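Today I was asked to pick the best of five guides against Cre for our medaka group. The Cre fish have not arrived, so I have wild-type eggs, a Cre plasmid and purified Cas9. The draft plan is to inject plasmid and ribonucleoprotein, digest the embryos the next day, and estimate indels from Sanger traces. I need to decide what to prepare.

I need nuclei before I extract anything. In zebrafish, injected plasmid seems to linger unedited in the cytoplasm, so digesting entire embryos could bury real indels. I will homogenize cold, pellet the nuclei, and spin them twice through 1 M sucrose (5,000 × g, 8 minutes) before digestion. I will also inject twice the ribonucleoprotein we use for chromosomal genes. This is untested in medaka, so I will clone a proven endogenous target, compare its plasmid and genomic editing, and check whether the cytoplasmic fraction shows fewer indels.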